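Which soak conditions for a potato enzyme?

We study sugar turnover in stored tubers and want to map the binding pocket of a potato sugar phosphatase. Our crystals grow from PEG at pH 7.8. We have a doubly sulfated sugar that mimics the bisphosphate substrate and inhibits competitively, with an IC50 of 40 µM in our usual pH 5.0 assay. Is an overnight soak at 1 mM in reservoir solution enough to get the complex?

It may not be, because that IC50 says little about pH 7.8. Highly charged mimics can weaken roughly a hundredfold over 2.5 pH units, even where the substrate still binds, and waiting overnight cannot improve affinity. Measure IC50 at fixed substrate concentration from pH 7.8 to well past your activity optimum. Transfer crystals to the most inhibitory pH they tolerate, in fresh, concentrated buffer with the sugar near its solubility limit. Keep that pH, buffer and sugar concentration in the cryoprotectant. This behavior is not established for every phosphatase, but your curves will show whether it applies.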